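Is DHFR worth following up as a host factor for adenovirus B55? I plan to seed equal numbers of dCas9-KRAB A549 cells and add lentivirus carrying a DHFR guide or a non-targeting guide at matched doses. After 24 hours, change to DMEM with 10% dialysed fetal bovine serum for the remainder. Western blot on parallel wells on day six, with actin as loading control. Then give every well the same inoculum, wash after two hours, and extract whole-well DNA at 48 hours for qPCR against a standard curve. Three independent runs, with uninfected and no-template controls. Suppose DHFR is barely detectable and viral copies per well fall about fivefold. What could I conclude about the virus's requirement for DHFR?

You could conclude that the knockdown worked, but not that the virus requires DHFR. The fivefold drop could come entirely from having fewer cells.

DHFR maintains the reduced folate needed to make thymidylate and purines. Cells can cope without it by salvaging thymidine and hypoxanthine, but DMEM supplies neither and dialysis removes them from serum. Knockdown cells will therefore slow, arrest or die over the days before infection, while controls double roughly daily. Just two to three lost doublings give a fivefold difference, and copies per well will reflect it. Equal seeding does not prevent this, and actin on a blot loaded by protein will not reveal it.

Grow both groups with hypoxanthine and thymidine, replate equal viable numbers, and infect at matched multiplicity with the supplements either kept or withdrawn. Measure viability at harvest and normalise viral copies to a single-copy host gene. A per-cell deficit in still-viable cultures, rescued by supplements or restored DHFR, would justify following it up.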